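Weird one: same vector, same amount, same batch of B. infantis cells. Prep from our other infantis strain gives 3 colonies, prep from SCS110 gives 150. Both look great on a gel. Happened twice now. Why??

My best bet is that your recipient has a methylation-dependent (type IV) restriction system that cuts DNA marked by the other infantis strain. Methylation patterns vary widely within a subspecies, so passage through a relative can add targets without giving any protection. SCS110 lacks Dam and Dcm, so its DNA would largely escape, and a gel wouldn't show the difference.

The other real possibility is the prep. Bifido preps often carry chromosomal DNA or RNA that inflates the concentration, or polysaccharide and salt that hinder electroporation. If you matched amounts by NanoDrop, compare linearized plasmid bands instead.

To separate these, electroporate each prep alone and then both mixed, keeping the SCS110 amount constant. If the mix falls well below 150, suspect an inhibitor and repurify. If it stays near 150 and the plasmid amounts really match, methylation is the likely cause. For stronger evidence, recover the infantis-derived plasmid through SCS110 and see whether efficiency returns, checking by digest or sequencing that it hasn't rearranged. Searching the recipient's genome for McrBC or Mrr homologs may give you a candidate.

For routine work, just use the SCS110 DNA. If you need more colonies, try plasmid prepared from a transformant of the recipient itself, using a good lysozyme treatment, since it will carry exactly the methylation that strain accepts.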